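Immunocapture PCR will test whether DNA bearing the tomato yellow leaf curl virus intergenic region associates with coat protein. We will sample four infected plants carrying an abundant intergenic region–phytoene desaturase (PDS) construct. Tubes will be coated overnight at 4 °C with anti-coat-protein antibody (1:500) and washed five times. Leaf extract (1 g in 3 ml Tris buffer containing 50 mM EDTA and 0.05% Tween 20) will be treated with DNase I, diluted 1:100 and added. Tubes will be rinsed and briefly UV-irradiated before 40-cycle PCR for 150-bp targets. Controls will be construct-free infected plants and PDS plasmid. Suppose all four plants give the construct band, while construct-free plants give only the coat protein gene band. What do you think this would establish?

Let's check what each ingredient does to the DNA. Tris and Tween give us an extract containing abundant construct, whether or not it is bound to coat protein. DNase I is meant to remove the unprotected part, but it needs magnesium and calcium, and we have 50 mM EDTA. The leaf supplies perhaps 10 to 20 mM divalent ions at this dilution, which the EDTA will sequester. As written, digestion will largely fail, and diluting afterwards won't supply the missing metals.

Next we reach a tube that adsorbs antibody and has no stated blocking step. DNA and DNA–protein complexes can stick to the plastic or the coating. Tween, dilution and rinsing reduce this, but 40 cycles can detect tens of molecules. If roughly a million copies enter, retaining just 0.01% is enough. Brief UV won't reliably remove that background, since many 150-bp targets will escape damage.

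Would our controls notice? Construct-free plants have no construct to stick, so they only establish primer specificity. Their coat protein gene band could itself reflect either capture or sticking. The plasmid, used as a PCR control, shows that amplification works.

We would therefore establish that construct DNA is present and carries through the procedure, but not that it associates with coat protein. The same bands are likely without any association. We should remove the EDTA or restore excess free magnesium and calcium, confirm that naked plasmid spiked into construct-free infected extract is destroyed, and use qPCR to show enrichment in blocked anti-coat-protein tubes over nonimmune IgG tubes.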